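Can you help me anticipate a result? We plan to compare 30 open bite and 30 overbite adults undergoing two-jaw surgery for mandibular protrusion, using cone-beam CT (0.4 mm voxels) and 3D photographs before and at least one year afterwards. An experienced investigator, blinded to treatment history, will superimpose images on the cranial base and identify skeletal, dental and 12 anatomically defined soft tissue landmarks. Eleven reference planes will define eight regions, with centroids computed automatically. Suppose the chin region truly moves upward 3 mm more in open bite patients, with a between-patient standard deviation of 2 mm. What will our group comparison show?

I start with what imaging itself does to a chin. A scanner's chin cup can compress soft tissue, and a bite block or relaxed jaw can lower the mandible. To erase this effect, though, positioning would have to bias the before-and-after change by millimetres more in one group. With teeth in occlusion, lips relaxed and the surface taken from contact-free photographs, I find that unlikely. Superimposition should add little, because the adult cranial base is stable and untouched by surgery.

Next I consider landmark placement, which also sets the region boundaries and so can shift an automatically computed centroid. I would roughly expect errors of 0.5 to 1 mm, with little reason for them to favour either group. Even adding a full 1 mm of independent error at each visit raises the standard deviation of change only from 2 to about 2.4 mm. With 30 patients per group, the standard error of the difference rises from 0.52 to about 0.63 mm, leaving the effect nearly five standard errors from zero.

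I expect your comparison to show about 3 mm more upward chin movement in the open bite group, with a 95% confidence interval extending roughly 1 to 1.3 mm either side, and very probably p below 0.001.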